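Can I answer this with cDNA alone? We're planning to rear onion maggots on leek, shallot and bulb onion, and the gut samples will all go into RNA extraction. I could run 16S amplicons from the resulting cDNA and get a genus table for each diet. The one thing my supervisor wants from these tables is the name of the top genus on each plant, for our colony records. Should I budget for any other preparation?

The usual approach is to sort the cDNA table by read share and take the top row, and its weakness is that those shares need not equal shares of cells. In onion maggots, Providencia takes up a far larger slice of an RNA profile than of a DNA profile.

That matters when percentages become mixing volumes for a synthetic community. Larvae given isolates in RNA-like ratios survive worse than germ-free ones, whereas DNA-like ratios support normal survival. Because labs disagree in what they find when comparing the templates, people building mixtures should default to DNA and verify survival and weight against natural-community and germ-free controls.

You only need a name, though, and either template serves for naming the leading genus in this insect. The size of its lead won't enter your records, and no larva will be dosed according to it.

Skip the extra preparation. Filter the reads as you normally would, sum them by genus for each diet, and record the top one, noting that it came from cDNA.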